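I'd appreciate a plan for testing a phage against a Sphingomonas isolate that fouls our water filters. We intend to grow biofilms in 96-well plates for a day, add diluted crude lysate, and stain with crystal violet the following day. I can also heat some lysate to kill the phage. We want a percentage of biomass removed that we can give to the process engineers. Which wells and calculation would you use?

Most people would compare live lysate with heated lysate, since the two seem to differ only in infectivity. However, heated stock may not be inert. With phage Thanatos and Shewanella oneidensis, it appears to boost early biofilm. A boost in your control wells would be counted as removal. Different labs get different results, and a few more wells will tell you about your own lysate.

Set up three groups, adding 10 µL per well of live lysate (P), equally diluted heated lysate shown to give no plaques (H), or plain medium (U). Use your intended dose and exposure, and run the experiment three times independently.

For each run, subtract blanks and calculate percent reduction as 100 × (1 − P/U). Report H/U beside it. If H/U is reliably about one, the choice of control makes little difference. If it isn't, add the comparison with heated lysate as a secondary figure.

Crude lysate also carries host DNA, debris and spent medium, so give the engineers the plain-medium percentage and describe it as the effect of the whole preparation.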